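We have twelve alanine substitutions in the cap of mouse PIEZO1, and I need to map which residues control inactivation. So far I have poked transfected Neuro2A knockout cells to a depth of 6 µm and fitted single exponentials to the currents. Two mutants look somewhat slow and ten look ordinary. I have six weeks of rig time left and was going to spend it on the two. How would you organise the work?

Spend it on all twelve, with pressure clamp as the primary assay. An indented cell relaxes while the probe stays put, so channels probably deactivate as well as inactivate. Any of your ten ordinary mutants could be hiding a large defect.

Record cell-attached at −60 mV in a high-potassium bath, interleaving wild type. Apply 500 ms suction steps in 5 mmHg increments to −80 mmHg, each preceded by one second at +5 mmHg. Allow about ten seconds for recovery. From each construct's pressure-response curve, pick three near-saturating pressures and average peak divided by end-of-step current. Expect roughly 5 for wild type and nearer 2 for a clear defect, but test against your own controls.

Patches adapt too, so measure availability. Divide the −60 mmHg peak obtained immediately after 500 ms at −20 mmHg by the rested peak. A ratio above wild type's suggests less inactivation.

Clear a residue only when both measures match, and name the stimulus. Not every laboratory finds that poking understates defects, so plot your poke results against your suction results to check.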